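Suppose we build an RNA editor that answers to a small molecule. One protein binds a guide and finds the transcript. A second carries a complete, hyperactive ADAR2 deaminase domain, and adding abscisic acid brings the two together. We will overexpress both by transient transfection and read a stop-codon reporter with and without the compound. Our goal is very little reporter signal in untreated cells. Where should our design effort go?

You may be tempted to tighten the switch or change the guide. But consider what the compound controls. It moves the enzyme to the target, and the enzyme is active all along. In the light-controlled split-Cas13 setting, overexpressed ADAR2 E488Q/T490A restores some reporter signal without a guide, and it does so even on an unrelated RNA-binding protein. That evidence comes from one reporter, so we must check our chemical version ourselves.

Set up the reporter alone, the reporter with just the deaminase fusion and no guide, and the full system with and without compound. Keep deaminase expression comparable, normalize for transfection, and confirm editing by sequencing RT-PCR products. Now ask how much of the untreated full system's signal the lone fusion reproduces.

If it is little, examine the guide and the switch. If it is most, neither redesign reaches the main source. Compare deaminase variants with and without compound, expecting less active ones to lower induced signal too, perhaps with no better ratio. Adopt one only if it still edits enough.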